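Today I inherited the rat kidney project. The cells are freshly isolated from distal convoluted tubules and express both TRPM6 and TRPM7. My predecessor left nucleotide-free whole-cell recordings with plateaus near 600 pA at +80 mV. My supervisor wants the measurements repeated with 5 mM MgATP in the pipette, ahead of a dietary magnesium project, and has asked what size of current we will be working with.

My provisional answer is 600 / (1 + (5/3.2)^1.8), or about 190 pA, roughly 30% of the old value. I cannot count on the MgATP insensitivity reported for overexpressed heteromers. Native TRPM6 only doubles the IC50, from around 1.5 to 3.2 mM. If we need more signal, 2 mM should keep about 420 pA.

I am borrowing constants from mouse trophoblast stem cells, so I will alternate pipettes with and without MgATP, holding free Mg2+ equal. If the plateau ratio misses my prediction, I will titrate and fit a curve for these tubule cells.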